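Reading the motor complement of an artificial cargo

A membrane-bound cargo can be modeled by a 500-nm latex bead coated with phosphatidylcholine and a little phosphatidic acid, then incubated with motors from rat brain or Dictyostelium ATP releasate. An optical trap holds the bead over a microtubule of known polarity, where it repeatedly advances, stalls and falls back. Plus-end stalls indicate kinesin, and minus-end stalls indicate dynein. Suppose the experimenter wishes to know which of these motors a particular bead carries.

Answering this requires more than one placement. Such beads usually pull in a single direction for as long as they remain at the microtubule, yet many pull the other way once released and brought back. A long series of matching stalls therefore identifies one active motor type without excluding the other.

Use washed beads, so that soluble motors do not confuse the question of what was present initially. Record the stall direction, then raise the bead clear of the microtubule and coverslip. Turn the trap off briefly, recapture the same bead, and return it to the same microtubule after a few seconds for another recording. One such retest exposes the opposite activity in about half of beads with brain motors and about a quarter with Dictyostelium motors.

A bead that fails to reverse may still carry both types, and further placements are the first thing to try for stronger evidence. Assign both motors to every bead that pulls both ways, and report each remaining bead by its observed direction and its number of placements.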